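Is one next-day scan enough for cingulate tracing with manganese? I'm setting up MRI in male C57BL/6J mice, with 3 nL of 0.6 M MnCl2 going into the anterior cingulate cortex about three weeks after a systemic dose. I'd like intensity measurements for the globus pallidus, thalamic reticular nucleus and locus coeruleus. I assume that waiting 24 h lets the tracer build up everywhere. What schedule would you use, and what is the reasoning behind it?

It won't build up everywhere. Your pallidum will gain between 6 h and 24 h, but the reticular nucleus and locus coeruleus enhance by 6 h and then fade, so tomorrow's scan understates their earlier signal.

I'd image before injection and at 30 min, 6 h and 24 h. Those times are serviceable, though they won't pinpoint a peak. After alignment and intensity normalization, average a 0.3 mm cube in each target on each side, divide by its 30 min value and compare the two delayed ratios.

Why the signal fades is unsettled. Direct targets may lose their supply as the injection site empties. Alternatively, signal beside the fourth ventricle may be manganese that leaks into cerebrospinal fluid and washes out. So compare the locus coeruleus, nearby fluid and lining without known input against baseline in unsmoothed images, using a distant non-target region to judge scatter. A rise confined to the nucleus makes leakage less likely, whereas a rise in fluid or lining leaves the route unresolved.

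An early image catches the signal under either explanation, so book the 6 h scan.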